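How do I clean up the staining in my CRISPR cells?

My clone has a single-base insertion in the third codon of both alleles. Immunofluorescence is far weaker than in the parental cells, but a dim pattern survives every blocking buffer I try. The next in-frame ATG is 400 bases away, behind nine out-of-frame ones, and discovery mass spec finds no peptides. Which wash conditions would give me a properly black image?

Dim patterns like this can arise when an edited transcript escapes nonsense-mediated decay and is still translated, probably from a later in-frame ATG. Neither the distance nor those nine ATGs rules this out. A good antibody can also see protein that discovery mass spec fails to identify, so harsher washes might erase a real result.

What you need most is a separate line with no transcript at all. Remove the entire gene, verify the structure of the locus, and check for loss of the mRNA by qRT-PCR. Then stain that null (N), your clone (M) and the parent (W) in one session. Take long exposures to see whether the pattern vanishes in the null, and unsaturated ones to calculate (M − N)/(W − N) from mean intensities.

That ratio estimates how much protein your clone retains. It could reach about 10%, although the evidence is narrow and your gene may leak more or not at all. Call the pattern background only if clone and null are indistinguishable over repeated experiments.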